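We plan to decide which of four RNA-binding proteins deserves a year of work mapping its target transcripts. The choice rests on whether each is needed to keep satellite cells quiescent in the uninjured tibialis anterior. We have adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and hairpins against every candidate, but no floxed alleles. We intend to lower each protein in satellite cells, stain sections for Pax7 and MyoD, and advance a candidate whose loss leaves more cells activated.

We will deliver the hairpins by tail-vein RCAS, provided it passes a pilot in our colony. Rejecting this vector because it prefers dividing cells could cost us months of needless breeding. In this line and muscle, it labels enough satellite cells bearing its receptor, TVA, to score a knockdown without injury.

**Pilot.** Results differ between labs, so this step governs everything else. A few tamoxifen-treated TVA-positive and TVA-negative mice will receive titered control virus, with continuous EdU throughout dosing and for several days afterward. At three weeks we will count labeled Pax7+ cells and score their EdU. Whether cells are quiescent when infected is unsettled. If we mainly reach the few that divide and then rest, a protein needed to regain quiescence could be mistaken for one that maintains it.

**Delivery.** We will use concentrated RCASBP(A) carrying shRNA and mCherry. Injections will begin three days after tamoxifen and run for three consecutive days, with harvest three weeks after the last.

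**Controls.** Each candidate will be compared with titer-matched scrambled virus. In scrambled mice, we expect over 95% of labeled single cells to be Pax7+, under 5% to be MyoD+, and a small percentage of fibers to be labeled. These figures do not measure how much of the pool we reach. Mixed hairpins against tristetraprolin, our positive control, should more than triple the MyoD+ fraction and increase labeled fibers per labeled single cell.

**Analysis.** We will confirm depletion and calculate both measures for each mouse. They will be read together, since losing single cells also raises the fiber ratio. Any claim about fusion will require an added early harvest showing mCherry in satellite cells while fibers remain unlabeled.

**Decision.** We will screen all four candidates if pilot labeling is scorable, TVA-dependent and mostly in EdU-negative cells. Otherwise, we will move the hairpins to a vector that infects nondividing cells.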